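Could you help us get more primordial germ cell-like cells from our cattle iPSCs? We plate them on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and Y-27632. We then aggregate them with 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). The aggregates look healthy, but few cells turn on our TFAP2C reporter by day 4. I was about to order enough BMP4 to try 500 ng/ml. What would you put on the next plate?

Try less BMP4 first, all the way down to none. Your cells enter the aggregates having already seen BMP4 with a WNT agonist. They need BMP signaling, but that first day may provide all you have to add, and a second dose can be inhibitory.

Leave preinduction alone and divide one batch among 0, 5, 25, 100 and 200 ng/ml. Replicate zero fully, because it could become your production medium. The response may fall from the very first addition.

Draw your gate from undifferentiated cells and a line without the reporter. If you draw it above the BMP4-free aggregates, you may discard exactly the cells you want.

On day 4, rank doses by percentage and by positive fraction times live cells per aggregate. Sort the winner and look for SOX17, TFAP2C, POU5F1 and NANOS3, with lowered SOX2. If induction remains weak, drop IWR1, forskolin and bpV individually at that dose before increasing anything.

I am extrapolating from sparse rhinoceros evidence, so confirm the ranking in a fresh induction and in each cattle clone.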